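Why might a well-fed organism perform badly? The yeast Malassezia furfur turns tryptophan into pigment, yet a capable strain can stay pale on plain Tween 80 agar containing it. Other media reveal its ability, possibly because they supply sulfur.

Mosquitoes drinking only sugar solution thick with bacteria die sooner than those also offered clean water, perhaps partly from dehydration. In both cases the obvious food is present, something else is lacking, and the strain gets the blame.

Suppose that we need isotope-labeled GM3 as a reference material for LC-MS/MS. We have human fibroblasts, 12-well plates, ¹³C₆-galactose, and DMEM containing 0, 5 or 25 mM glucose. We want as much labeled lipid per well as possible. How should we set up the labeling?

Here too, supplying the starting material may not sustain production. Galactose corresponds to the tryptophan or sugar meal, and glucose to the overlooked support. Cutting glucose promises less tracer dilution, but reportedly gives much less labeling, so a useful line could be discarded as a poor producer. The evidence is qualitative. Probably the cells need glucose for energy and for the rest of the lipid.

1. Plate about 100,000 cells per well.
2. Next day, without starvation, add regular medium with 25 mM glucose and 2.5 mM tracer. Do not compromise on low glucose.
3. Sample between 7 and 38 hours to choose a harvest time.
4. Measure both M+6 and M+12, expecting over 70% of labeled GM3 to be M+12.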